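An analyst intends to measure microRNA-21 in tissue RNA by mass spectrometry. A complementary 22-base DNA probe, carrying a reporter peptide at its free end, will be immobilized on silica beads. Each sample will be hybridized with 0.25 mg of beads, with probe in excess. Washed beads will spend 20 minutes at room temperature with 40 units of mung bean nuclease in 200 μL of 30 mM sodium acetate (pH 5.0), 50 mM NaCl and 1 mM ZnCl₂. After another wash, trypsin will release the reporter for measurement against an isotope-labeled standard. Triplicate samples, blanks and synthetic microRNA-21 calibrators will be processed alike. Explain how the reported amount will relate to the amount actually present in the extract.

Nuclease protection was developed with fairly long probes in solution. It relies on unpaired probe being accessible, paired probe staying paired, and only the intended RNA providing protection. Here, one cut anywhere between bead and peptide removes the reporter, so each surviving reporter should represent one captured RNA.

The first concern is that a 22-base hybrid has little length to spare, and mung bean nuclease can nibble fraying ends. However, this hybrid should melt at very roughly 45 to 50 °C in that salt, well above room temperature, and the digestion is brief. Some loss is plausible, but synthetic microRNA-21 forms the same duplex and should lose the same fraction. That reduces sensitivity without biasing the calibrated result.

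The second is that silica may shelter some unpaired probe or retain cleaved peptide. With probe in excess, even a small surviving fraction could matter for a scarce target. Forty units is nevertheless ample for the microgram or smaller amounts of probe likely to be present, and the first wash removes most competing tissue RNA. The remainder appears in the blanks and sets the detection limit, which an abundant microRNA such as this one should usually exceed.

The third is that tissue contains precursors and end variants absent from the calibrator. The precursor holds the target sequence in a competing hairpin and is normally much scarcer than the mature form. Variants with extra bases will be counted, while shortened ones may protect less well, so the effect is probably modest.

I would expect the reported amount to be proportional to, and approximately equal to, the microRNA-21 in the extract, including its close length variants, within the calibrated range. Read the blank-corrected peptide ratio against the processed RNA calibrators. The labeled peptide alone would give a low estimate because it cannot correct for incomplete capture, nuclease losses or incomplete tryptic release.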